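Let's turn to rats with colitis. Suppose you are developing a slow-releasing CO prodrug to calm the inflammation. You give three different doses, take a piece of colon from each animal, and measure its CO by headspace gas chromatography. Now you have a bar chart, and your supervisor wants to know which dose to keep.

That chart can't tell you. Tissue makes its own CO, and the instrument counts all of it. A helpful dose may add so little, so briefly, that it disappears among the differences between rats. Chase a taller bar and you risk overdosing.

So give colitic rats each dose or its matched CO-depleted product, and score the disease. Keep the lowest tolerated dose that convincingly beats its control by a margin you set beforehand. Might colon CO track healing? Possibly, but you would have to demonstrate that in these rats first.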